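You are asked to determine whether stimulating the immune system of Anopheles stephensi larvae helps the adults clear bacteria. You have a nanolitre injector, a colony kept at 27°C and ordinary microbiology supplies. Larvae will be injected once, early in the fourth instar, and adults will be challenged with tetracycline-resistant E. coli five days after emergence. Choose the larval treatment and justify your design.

Model answer: One injection must exert an influence on the far side of metamorphosis. Wherever treatment and test are so separated, the lifetime of the stimulus can matter as much as its identity, since a response may stop when nothing remains to provoke it.

Killed bacteria are attractive because they leave no infection in the adult, but they may leave no stimulation either, making a responsive mosquito seem unresponsive. In the related Anopheles gambiae, heat-killed E. coli confers almost no adult protection, whereas live cells or indigestible beads reduce loads by some 60–80%, probably by persisting. For A. stephensi this is a suspicion that the design should test.

I would choose live, tetracycline-sensitive E. coli, starting near 34,000 colony-forming units in 69 nL and plating each inoculum. Tetracycline plates would then count only the adult challenge. I would compare untreated larvae and larvae given sterile LB, heat-killed cells or 1 µm carboxylate-modified beads, and check unchallenged adults for carryover on antibiotic-free plates. Protection from both live cells and beads, with none from killed cells, would support persistence.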